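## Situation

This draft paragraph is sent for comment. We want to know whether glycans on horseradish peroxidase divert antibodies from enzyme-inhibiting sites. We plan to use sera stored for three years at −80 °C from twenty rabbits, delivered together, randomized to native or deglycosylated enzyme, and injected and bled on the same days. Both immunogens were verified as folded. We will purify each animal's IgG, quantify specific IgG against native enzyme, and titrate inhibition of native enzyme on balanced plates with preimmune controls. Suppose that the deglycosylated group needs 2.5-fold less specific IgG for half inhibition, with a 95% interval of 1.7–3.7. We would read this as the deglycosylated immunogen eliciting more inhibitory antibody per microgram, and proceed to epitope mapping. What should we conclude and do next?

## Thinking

The proposed reading depends on whether anything besides the immunogen could make one group's IgG more inhibitory per microgram.

Three years of storage is an unlikely explanation. IgG is generally stable at −80 °C, and both groups were stored for the same period. Common delivery, randomization and shared injection and bleeding dates remove the obvious cohort effects. Serum components that interfere with peroxidase chemistry are addressed by IgG purification and preimmune controls, while balanced plates deal with assay drift. An unfolded immunogen could redirect the response for reasons unrelated to glycans, but folding was verified. Antibodies to surfaces exposed only by deglycosylation should contribute little, because both quantification and inhibition use native enzyme.

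The most serious candidate is the denominator. Plant glycans on horseradish peroxidase are known to be strongly immunogenic in rabbits, so specific IgG from the native group probably includes antibodies that bind glycan without inhibiting. These would lower its potency per microgram even if the absolute amount of inhibitory antibody were unchanged. That would undermine a claim that deglycosylation increases the total inhibitory response. The draft, however, claims only more inhibition per microgram of specific IgG, and a smaller share of glycan-directed antibody is one of the ways in which the hypothesis predicts that result. It is therefore a possible mechanism and does not invalidate the comparison.

Higher affinity for the same inhibitory sites could also produce the shift. This leaves the functional finding intact, and establishing where the antibodies bind is the purpose of the proposed mapping. Nothing would be gained by requiring that answer before starting the experiment designed to supply it.

With each rabbit measured separately, an interval of 1.7 to 3.7 comfortably excludes no difference. It can be concluded with good confidence that the deglycosylated immunogen elicited specific IgG with greater inhibitory activity per microgram, by roughly two and a half times. This is consistent with diversion by glycans, although it does not yet locate the responsible epitopes. The work should proceed to epitope mapping as drafted.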